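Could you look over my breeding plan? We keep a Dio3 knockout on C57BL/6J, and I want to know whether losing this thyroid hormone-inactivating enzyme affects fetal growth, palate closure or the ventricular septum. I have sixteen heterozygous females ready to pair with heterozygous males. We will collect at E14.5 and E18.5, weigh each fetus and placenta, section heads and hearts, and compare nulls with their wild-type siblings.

Add wild-type × wild-type matings before you start. Dio3 also acts in the uterus and placenta, and your wild-type siblings will have a mutant mother and mutant neighbors. They can be delayed or malformed themselves, so a sibling comparison could miss the phenotype.

Take the extra breeders from your own colony, match age and parity, and mate them concurrently for both collection ages. Set litter numbers from pilot between-litter variance, because dams are the replicates between crosses.

Score four groups blind: nulls, heterozygotes, wild-type siblings and offspring of wild-type parents. Never pool the last two. Dio3 is imprinted, so describe heterozygotes as having mixed parental origins.

Fit cross, genotype, sex and litter size, with a random litter effect, separately at each age, since effects can reverse. Null minus wild-type sibling estimates the genotype effect. Wild-type sibling minus wild-type-cross fetus estimates the shared effect. Add them for the total departure from normal.

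Plot defects against weight, and use E18.5 to see whether open palates and septa persist. Locating any shared effect will take reciprocal crosses or embryo transfer.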